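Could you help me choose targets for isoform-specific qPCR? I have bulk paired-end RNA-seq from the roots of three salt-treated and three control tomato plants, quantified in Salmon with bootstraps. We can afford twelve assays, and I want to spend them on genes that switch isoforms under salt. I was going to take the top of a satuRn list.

Pick your twelve with edgeR's `diffSplice` (version 4.6 onward), since satuRn finds little with three plants per group. Import with `catchSalmon`, divide each transcript's counts by its `Overdispersion` to remove noise from ambiguous reads, filter, normalize and fit `glmQLFit`. Then run `diffSplice` and `topSplice`, which should offer more candidates while controlling false discoveries.

Division also benefits limma and DEXSeq, but hardly DRIMSeq. If you consult satuRn, supply raw estimates, because divided counts push false leads up its ranking. Experience elsewhere is mixed, so confirm that ambiguous transcripts rejoin the dispersion trend before ordering primers.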